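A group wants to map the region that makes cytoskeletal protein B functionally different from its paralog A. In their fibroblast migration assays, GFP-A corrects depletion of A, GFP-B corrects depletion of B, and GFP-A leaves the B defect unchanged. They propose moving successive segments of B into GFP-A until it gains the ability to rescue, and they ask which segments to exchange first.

The choice of segments depends on there being a native difference to map. Consider how a rescue result arises.

1. In a simple model, the activity supplied is the amount of protein, c, times its activity per molecule, a. Rescue is complete when c × a reaches a threshold, T.
2. A is being asked to do two jobs, each with its own activity and threshold. Define its margin for each as M = c × a / T, giving M(self) and M(cross). Full rescue requires a margin of at least 1.
3. A tag leaves some fraction, f, of the activity. This fraction can differ between jobs if they involve different binding partners.
4. Self-rescue by the fusion establishes f(self) × M(self) ≥ 1. Because the readout levels off at normal, this can hold despite a large loss of activity.
5. Failed cross-rescue establishes f(cross) × M(cross) < 1. Either native A is inadequate or the tag has pulled it below threshold. Step 4 fixes neither term, even when the assay is identical.
6. Removing the tag sets f to 1. Cross-rescue with untagged A is therefore the measurement that separates the explanations.

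To make it, express knockdown-resistant, untagged A and B from vectors that produce a separate fluorescent marker. Test both in each knockdown beside empty vector and the fusions. Immunoblot to compare c, and judge each condition against unrescued and control cells.

If untagged A replaces B, there is no failure to explain at that dose, and the swaps might merely map what overcomes the tag. If it fails despite adequate expression and self-rescue, while untagged B succeeds, begin untagged swaps with the most divergent regions. Make this decision separately for each direction and readout.

The model shows that the error is possible. Experimental evidence is sparse and settles neither its mechanism nor its frequency, which is why the group should compare both forms directly.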